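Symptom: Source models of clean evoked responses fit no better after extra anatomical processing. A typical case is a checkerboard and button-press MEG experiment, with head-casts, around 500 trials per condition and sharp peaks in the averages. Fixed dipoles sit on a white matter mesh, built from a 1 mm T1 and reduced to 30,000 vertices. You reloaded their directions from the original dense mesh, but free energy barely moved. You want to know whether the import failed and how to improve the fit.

Cause: The import probably worked. Restoring dense white-surface normals, or averaging them over patches, turns dipoles by only about 10°. MEG needs roughly 15° to register a difference, even with a good signal. Either version also describes just one boundary, which cortical columns need not cross at right angles.

Remedy: Use link vectors, which run from white to pial vertices. They depart from white-surface normals by about 25° and usually improve fit.

1. Start with white and pial surfaces whose vertices correspond one to one.
2. Decimate one by removing vertices, retain the same vertices in the other, and copy the triangles. Separate decimation breaks the pairing.
3. At each white vertex w with pial partner p, set the orientation to (p − w)/‖p − w‖.
4. Recompute the lead fields and invert the same data.
5. Subtract the decimated-normal model's free energy. Above 3 favors the links, and below −3 favors the normals.

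The supporting evidence is limited, so check each participant. Better fit does not establish the true direction of the columns.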